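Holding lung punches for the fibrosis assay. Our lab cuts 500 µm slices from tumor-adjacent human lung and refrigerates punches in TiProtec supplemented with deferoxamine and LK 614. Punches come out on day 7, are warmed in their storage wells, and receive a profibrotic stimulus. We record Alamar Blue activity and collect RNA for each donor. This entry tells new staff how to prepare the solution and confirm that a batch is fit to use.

Use the supplemented TiProtec as usual, with both iron chelators. They become a concern when lung slices are kept cold for three to four weeks and rewarmed in that solution, because metabolism can then fall severalfold without a matching change in live/dead staining. Our punches come out on day 7. Through two weeks, metabolism and fibrotic responsiveness are similar with or without chelators, so this schedule gives no reason to remove them.

1. Rest the slices overnight in culture medium, so that the immediate effects of cutting do not distort the starting measurement.
2. Take 4 mm punches and record a fresh Alamar Blue baseline for every donor, because starting activity differs between people.
3. Assign punches from each slice randomly to the experimental groups. This spreads local differences in tissue structure across treatments.
4. Add 100 µM deferoxamine and 20 µM LK 614 to TiProtec just before use. During short holds, they may keep gene expression nearer to that of fresh tissue, although the evidence is limited and applies before rewarming.
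5. Keep each punch at 4 °C in 500 µL of this solution, with 1% penicillin/streptomycin to limit bacterial growth. No solution changes are needed.
6. On day 7, move the plate to 37 °C for three hours without replacing the liquid, so that the check reflects tissue that has been through rewarming.
7. Incubate three punches with Alamar Blue for two hours in warm, phenol-red-free DMEM/F-12. Include tissue-free wells, because the reagent has a signal of its own.
8. Record 100 × (stored signal − blank) / (baseline signal − blank). This percentage shows how much function remains and lets you spot an unusually weak batch.

Then stimulate the remaining punches in culture medium as planned. Revisit the recipe only if a delay will push storage beyond 14 days.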